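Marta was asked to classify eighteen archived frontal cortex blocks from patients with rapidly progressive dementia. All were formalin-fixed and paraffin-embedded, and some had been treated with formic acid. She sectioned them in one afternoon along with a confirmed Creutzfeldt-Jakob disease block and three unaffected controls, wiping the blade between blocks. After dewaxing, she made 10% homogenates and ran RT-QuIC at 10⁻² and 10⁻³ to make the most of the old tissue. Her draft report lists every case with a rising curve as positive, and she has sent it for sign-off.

These calls are not ready. Dewaxed brain amplifies at those concentrations, but negative tissue can react as well. Some laboratories see clean controls there, for reasons that remain unsettled, and three controls cannot show that ours is among them. The shared blade may also have moved prions between blocks. Marta should repeat the work as follows, giving most care to the first three steps.

1. Recut everything. Trim off each block's exposed surface with a new blade, then change to another new blade for the sample. Merely homogenizing more of the old sections could reproduce the contamination.
2. Titrate known positives, weak ones included, and dozens of negatives from 10⁻² to 10⁻⁸ tissue. Match their processing, including formic acid, which reduces seeding. Cleanly recut and retest reactive negatives before going further, or contamination could push her to dilute needlessly and lose weak cases.
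3. Select the one dilution that separates the groups most clearly. The first candidate is 10⁻⁴, although it rests on one laboratory's experience. Her homogenates are already 10⁻¹, so she should dilute them 1:1,000 in PBS with 0.1% SDS and N-2 supplement, then add 2 µL to 98 µL of reaction mix in each of four wells.
4. With reader settings fixed, average each sample's four fluorescence maxima. The threshold is the mean of the negatives' averages at that dilution plus five standard deviations.
5. Report a positive only if its average exceeds the threshold and at least two wells rise.
6. Where a lone well rises, run four more and assess all eight. Recut suspect blocks too, since repetition may clear a random event but leave carry-over intact.
7. Verify the dilution and threshold on known samples that played no part in choosing them.

Dilution can miss a weak case, so anything reacting only at 10⁻² or 10⁻³ should go for confirmation, for example by immunohistochemistry.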